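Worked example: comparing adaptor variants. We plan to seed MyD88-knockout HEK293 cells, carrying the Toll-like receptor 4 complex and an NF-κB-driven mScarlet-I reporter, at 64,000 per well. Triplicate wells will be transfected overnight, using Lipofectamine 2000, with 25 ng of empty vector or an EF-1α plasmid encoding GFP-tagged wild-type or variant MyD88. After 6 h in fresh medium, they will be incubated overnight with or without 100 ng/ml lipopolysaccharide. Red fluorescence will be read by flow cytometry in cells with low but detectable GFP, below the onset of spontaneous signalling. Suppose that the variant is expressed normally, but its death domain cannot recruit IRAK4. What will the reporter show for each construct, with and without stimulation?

LPS signalling assays were established largely in macrophages, and they rely on a complete receptor complex and on MyD88 staying quiet until recruited. Your HEK293 cells have the receptor supplied, but even dim GFP cells could contain more MyD88 than normal. To change the answer, that excess would have to trigger signalling by itself or rescue the variant. Your gate excludes the first. Extra protein might mask a mild affinity defect, but cannot rescue a death domain unable to recruit IRAK4.

The readout also relies on NF-κB activation requiring MyD88. In macrophages, TLR4 can bypass it through TRIF, but that route is generally weak in HEK293 reporter lines. It would have to approach the wild-type response to obscure the comparison, and empty vector plus LPS measures it directly.

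Expect wild-type MyD88 to give little red fluorescence without LPS and a clear increase with it. The variant should remain at or near empty-vector background in both conditions despite normal GFP, because it can reach the receptor but cannot start the kinase cascade. Empty-vector cells should stay essentially dark in both. Compare wild type and variant within the same GFP window, and use all live single cells for the empty vector if it lacks GFP.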